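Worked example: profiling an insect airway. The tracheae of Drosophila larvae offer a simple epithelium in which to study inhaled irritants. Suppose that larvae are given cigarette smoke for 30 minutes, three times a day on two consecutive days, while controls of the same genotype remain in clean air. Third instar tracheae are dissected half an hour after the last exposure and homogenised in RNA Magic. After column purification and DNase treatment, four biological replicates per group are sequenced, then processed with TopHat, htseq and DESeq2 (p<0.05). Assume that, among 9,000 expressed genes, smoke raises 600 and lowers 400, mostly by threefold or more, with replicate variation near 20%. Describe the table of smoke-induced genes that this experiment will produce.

Testing 9,000 genes with four replicates per group raises the possibility that many apparent inductions are false. Chance variation would have to rival the response for that to dominate. With 20% variation, the standard error of a log2 fold change is roughly 0.2, whereas threefold induction is 1.58, about eight standard errors. Nearly all adequately counted responders will therefore be detected. Sequencing and mapping biases affect both groups alike and are unlikely to create reproducible threefold differences, while the large unchanged majority anchors normalisation.

The meaning of the threshold matters more. Applied to DESeq2's adjusted p values, as is customary, it admits roughly 20 to 30 false inductions. Raw p values could admit roughly 200 of the 8,000 unchanged genes as induced, but these would mostly show changes of only about 1.3- to 1.6-fold and be readily distinguished from the main response.

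Using adjusted p<0.05, the table will contain roughly 600 genes, about 95% of them truly induced by smoke and most raised threefold or more. A few weakly expressed or modestly induced genes will be missed, and the few false entries will cluster near the cutoff.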